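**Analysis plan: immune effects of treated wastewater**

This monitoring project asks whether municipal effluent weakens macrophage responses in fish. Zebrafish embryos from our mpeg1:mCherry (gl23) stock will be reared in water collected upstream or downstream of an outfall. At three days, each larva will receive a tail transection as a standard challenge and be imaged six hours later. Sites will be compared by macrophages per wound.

Because gl23 also marks some neutrophils, effluent that suppresses only neutrophils could lower a red-cell count and appear toxic to macrophages. All test larvae will therefore also carry mpx:GFP (i114). In individual slices, we will score cells as red-only (R), green-only (G) or evenly filled with both colors (D), keeping red cells with green inclusions in R. Macrophages will be reported as R and neutrophils as G + D. We will calculate D/(R + G + D) for each site, since the overlap is thinly documented and exposure could change it.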